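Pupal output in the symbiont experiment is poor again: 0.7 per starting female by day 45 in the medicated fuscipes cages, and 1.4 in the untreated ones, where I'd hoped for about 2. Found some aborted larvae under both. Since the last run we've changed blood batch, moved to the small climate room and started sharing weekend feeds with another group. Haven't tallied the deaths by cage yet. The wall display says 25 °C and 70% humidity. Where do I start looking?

Start with what the cages share, since the controls are also aborting. My first suspect is the new room, as wall displays can misrepresent shelf conditions. Put a logger beside the cages through a weekend, aiming for 24 to 25 °C and 75 to 85% humidity. Even a true 70% is dryish for fuscipes.

Today, tally deaths and recalculate pupae per surviving female to separate mortality from poor breeding. On Monday, look for thin flies, and confirm that weekend feeds happened, with blood at 35 to 37 °C.

If those check out, compare the new blood with a proven batch in untreated flies for three weeks. If the last run's controls were also poor, check insemination too.

The further halving with medication probably reflects toxicity or Wigglesworthia loss, so try a lower dose once controls recover. If it's streptozotocin and pupae stop after the first cycle, look for shrunken ovaries, which it can cause even with Wigglesworthia intact, and pilot around 0.5 µg/ml.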